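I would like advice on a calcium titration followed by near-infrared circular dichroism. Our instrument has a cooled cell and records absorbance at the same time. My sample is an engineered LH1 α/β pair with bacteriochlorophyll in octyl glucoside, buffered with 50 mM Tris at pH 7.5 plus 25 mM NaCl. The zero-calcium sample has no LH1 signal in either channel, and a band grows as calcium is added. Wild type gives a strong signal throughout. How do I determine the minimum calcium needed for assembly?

There may be no minimum, because your buffer could be suppressing the zero-calcium point. Tris is mostly charged at pH 7.5 and supplies about 0.04 M ionic strength, which your NaCl brings to about 0.065 M. That can be enough to erase the calcium-free assembly of a barely stable pair, whichever detector you use. Establish that point near 0.02 M before fitting anything.

Begin by tallying every ion with I = ½Σcz², where c is molarity and z is charge. Any chelator counts too. Then weigh out 870 mg Tris base and 442 mg Tris hydrochloride for 200 mL. This gives pH 8.5 and about 0.015 M, provided you add no salt and do not back-titrate.

Do not cross-check in standard phosphate, which precipitates calcium and takes you up to roughly 0.12 M. Wild type assembles well even there, which is why its strong signal cannot vouch for a buffer.

Next, put the matching α and β in the new buffer with 0.9% octyl glucoside and add pigment. Take spectra as you dilute through 0.75% to around 0.64%, and use the level that gives the most B820.

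Prepare three aliquots, leaving one alone and bringing one to 5 mM CaCl₂. Since that adds 0.015 M, bring the third to 15 mm NaCl (that is, 0.015 mol/L) for comparison. Hold all three at 4 °C to form LH1.

Use the absorbance channel to judge B820 and LH1 against free pigment. Treat band position and CD shape as separate questions from yield.

Finally, repeat at increasing NaCl with the pH fixed. The mechanism is unknown and the evidence for these limits is narrow, so your own series is the best guide.

If the zero point now contains LH1, describe any gain with calcium as a fold enhancement at a stated ionic strength. If it stays empty, claim only that assembly was undetectable in those conditions.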